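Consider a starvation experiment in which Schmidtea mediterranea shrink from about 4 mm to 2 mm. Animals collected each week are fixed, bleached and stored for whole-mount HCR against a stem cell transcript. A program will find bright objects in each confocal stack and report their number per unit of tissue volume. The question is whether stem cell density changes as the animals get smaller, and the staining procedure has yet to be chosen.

A hasty count could show density rising with starvation simply because thicker worms hide more dim cells. A cell is detected only when its signal clears a threshold, and that signal depends on reagent access, probe retention and surviving fluorescence.

First, access must come with adequate brightness. Proteinase K opens the interior but barely brightens cells. DEEP-Clear S1 markedly improves both, possibly by extracting lipids and loosening tissue, though that is unproven. Therefore, treat the bleached worms with S1 for 30 minutes at 37°C. Digesting as well gains nothing.

Second, amplification needs retained probes. Hybridize at 10 nM for two hours at 37°C, then wash four times for 30 minutes near 23°C. Expect approximately triple the signal left by warm washes.

Third, fluorescence must survive mounting. Amplify overnight with 60 nM of each hairpin, wash, post-fix and mount in ProLong Glass. Scale S4 would erase the signal.

The evidence is limited and does not guarantee accurate counts. Plot cell intensity against depth at fixed settings, hand-count the deepest planes, and confirm specificity in irradiated animals.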